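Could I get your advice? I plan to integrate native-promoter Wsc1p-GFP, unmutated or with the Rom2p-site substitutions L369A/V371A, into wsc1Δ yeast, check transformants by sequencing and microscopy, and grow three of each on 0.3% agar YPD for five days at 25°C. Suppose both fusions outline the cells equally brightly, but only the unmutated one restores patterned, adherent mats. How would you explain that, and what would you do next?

The unmutated fusion rescues, so the tag, promoter and integration strategy all work, and the difference lies with the two substitutions. My first thought is whether they simply leave the cell short of Wsc1p. But that would need a substantial loss of protein at the surface, and equally bright outlines say that about as much gets there and stays there. Agreement among three sequenced transformants also makes a stray mutation unlikely.

So the sensor is in place but cannot do its job. These residues lie in the cytoplasmic tail, where Wsc1p engages Rom2p, the exchange factor that activates Rho1p. Losing that contact would leave the sensor at the wall with little means of passing on its signal.

My explanation is that mat formation needs an intact Rom2p-binding site, most likely for signalling to Rho1p. Next I would compare Rom2p binding to the two tails by two-hybrid or co-immunoprecipitation, and test whether modest expression of activated Rho1p restores mats in the mutant. Weaker binding together with that rescue would strongly support the Wsc1p–Rom2p–Rho1p route.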